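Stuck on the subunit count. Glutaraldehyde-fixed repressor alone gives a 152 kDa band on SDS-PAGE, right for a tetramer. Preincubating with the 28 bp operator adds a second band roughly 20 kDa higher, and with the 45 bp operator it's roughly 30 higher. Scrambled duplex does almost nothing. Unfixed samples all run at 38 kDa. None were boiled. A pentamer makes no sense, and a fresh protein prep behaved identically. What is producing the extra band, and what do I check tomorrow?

The extra band is most likely your tetramer with one operator duplex still attached. At about 0.65 kDa per base pair, your operators weigh 18 and 29 kDa, closely matching the shifts. A fifth subunit would add 38 kDa regardless of operator length. Although glutaraldehyde reacts poorly with duplex DNA, some crosslinked proteins can hold their site in unheated SDS. That needs confirming for your repressor.

Tomorrow, run fixed protein alone, with each operator and with scrambled duplex, plus a fixed DNA-only lane. Rinse out the SDS, stain with SYBR Gold, image, then stain with Coomassie. The upper band should take both stains and the 152 kDa band only Coomassie. If DNA staining is weak, use a fluorescently labelled operator.

On the same gel, include two extra aliquots of a fixed operator reaction, quenched with 50 mM Tris. Treat one with Benzonase and 2 mM magnesium for 30 minutes at 37°C before adding SDS, and heat the other in sample buffer at 95°C for five minutes. A move towards 152 kDa after nuclease confirms DNA, although the footprint may be protected. Loss of the shift on heating favours trapping over covalent attachment.

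If DNA is there, count both bands as tetramer. Use an EMSA for occupancy, since some DNA may escape in SDS.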